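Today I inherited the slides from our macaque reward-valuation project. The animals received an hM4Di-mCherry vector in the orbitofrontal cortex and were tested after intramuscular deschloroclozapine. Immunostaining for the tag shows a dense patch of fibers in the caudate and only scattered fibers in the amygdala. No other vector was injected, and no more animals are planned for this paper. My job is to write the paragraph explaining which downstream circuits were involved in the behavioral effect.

These images arise when neurons make a tagged receptor, deliver some of it into their axons, and accumulate enough for an antibody to reveal. A branch that receives little receptor can look empty. Yet the injected drug acts at the cell body too, so that branch may still release less transmitter. The scattered amygdala fibers could therefore reflect either a small projection or a substantial one with little receptor.

To distinguish these, I would need an unfused reporter, either co-expressed in another color or delivered under comparable vector, injection and survival conditions. I would confirm similar cortical labeling, process matched sections identically, and treat any wider territory as potentially affected. I will propose that for future animals. Evidence on the mismatch is too limited for me to estimate its size in macaques.

For this paper I must leave the range open and avoid saying that the cells project mainly to the caudate. I will write, "Receptor immunoreactivity was dense in the caudate and sparse in the amygdala. Because the fusion may underreport axons and the ligand acts at cell bodies, outputs to both regions, and elsewhere, may have been reduced."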